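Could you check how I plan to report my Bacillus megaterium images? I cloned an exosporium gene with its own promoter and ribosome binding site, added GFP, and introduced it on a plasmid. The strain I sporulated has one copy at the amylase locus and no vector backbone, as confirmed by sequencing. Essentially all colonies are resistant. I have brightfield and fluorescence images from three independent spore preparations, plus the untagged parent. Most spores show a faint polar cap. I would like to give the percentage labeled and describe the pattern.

A hasty assessment would see the word "plasmid", dismiss your percentage as a vector artifact, and send you off to rebuild a suitable strain. That concern applies when the fusion is expressed from a replicating plasmid, which can leave many spores dark even though over 99% retain resistance. Your plasmid only delivered the gene. The imaged strain carries a single chromosomal copy, so you can proceed with ordinary scoring of the images you have.

1. Check that tagged and untagged spores were imaged with the same illumination and exposure. Faint signal is expected from one gene copy and is no reason to change the construct.
2. Use the untagged parent to set a fluorescence threshold, and fix it before scoring. This keeps the spores' own fluorescence from being counted as GFP.
3. Mark about 300 well-separated spores per preparation in brightfield, with the fluorescence channel hidden.
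4. Reveal that channel and classify each marked spore as above or below the threshold.
5. For each preparation, calculate p = fluorescent spores / n, where n is the number marked. The standard error is sqrt(p(1 − p)/n).
6. Report all three values, their mean and their spread, since counting error alone does not describe differences between preparations.
7. Among the labeled spores, tally caps, rings and any other patterns. Give these proportions separately from the overall percentage.

Integrated fusions commonly label above 90% of spores, although that guide comes from a narrow set of exosporium proteins, and your counts take precedence. You need no plasmid-loss correction or additional comparison strain for this percentage. Because you kept the native expression signals, you can describe the cap as the fusion's location under its own regulation. Report the measured fraction as it stands.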